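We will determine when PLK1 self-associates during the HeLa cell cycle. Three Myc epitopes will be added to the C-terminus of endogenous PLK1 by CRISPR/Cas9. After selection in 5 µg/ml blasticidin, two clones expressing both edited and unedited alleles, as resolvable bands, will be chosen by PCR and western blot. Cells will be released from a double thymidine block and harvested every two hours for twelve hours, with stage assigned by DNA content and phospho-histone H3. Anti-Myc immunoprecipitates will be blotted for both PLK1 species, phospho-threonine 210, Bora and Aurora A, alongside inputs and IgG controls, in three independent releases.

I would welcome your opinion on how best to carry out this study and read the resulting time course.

The signal I care about is untagged PLK1 brought down by tagged PLK1. If I imagine getting the timing wrong despite clean IgG lanes and good synchrony, my first suspect is abundance. PLK1 rises severalfold towards mitosis, so the raw untagged band could peak simply because there is more bait. That effect is large enough to matter, but the planned blots handle it if I divide untagged by tagged PLK1 in each precipitate and check that their input ratio stays steady. I would treat an empty early lane as uninformative if little bait was recovered.

Next I wonder whether the association changes in the tube. Complexes could dissociate during washing, or phosphatases could erase the state that regulates them, and IgG would reveal neither. Uniform losses would only lower the curve, however. Moving its peak requires stage-dependent changes, which seem unlikely to dominate with cold, mild lysis, phosphatase and protease inhibitors, matched protein concentrations and short, identical washes.

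Finally, two PLK1 molecules could share a docking partner without touching. That is plausible, especially in mitosis, although clearing the lysate removes much of the large structural material. It limits the claim to PLK1 molecules occupying the same complex, with direct dimerisation requiring purified protein or an interface mutant.

I would go ahead as designed, collecting floating mitotic cells with the attached ones and using a PLK1 antibody whose epitope lies away from the tagged end. I would plot the untagged-to-tagged ratio against measured stage, expecting G2 at roughly six to eight hours and mitosis at eight to ten, and add hourly samples if the change falls between harvests. A peak shared by both clones identifies the window of self-association. If it accompanies Bora binding and fades as phospho-threonine 210 per unit PLK1 rises, I would read that as association preceding activation, without claiming that phosphorylation causes the separation.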